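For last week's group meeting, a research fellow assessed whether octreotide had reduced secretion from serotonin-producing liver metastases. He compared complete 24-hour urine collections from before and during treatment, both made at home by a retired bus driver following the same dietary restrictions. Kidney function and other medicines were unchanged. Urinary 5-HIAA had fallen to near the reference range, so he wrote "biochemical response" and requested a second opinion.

His reading is sound. Near-normal 5-HIAA would deserve suspicion in a tumor-bearing mouse, where serotonin may escape by another metabolic route and urinary ln(serotonin/creatinine) can expose a hidden excess. Even in mice, experience is inconsistent, and investigators should test both markers locally. These collections came from a human patient, in whom 5-HIAA is the main serotonin metabolite and the accepted measure for follow-up. He should report the fall in daily excretion as written and continue routine monitoring, including the usual cardiac surveillance.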